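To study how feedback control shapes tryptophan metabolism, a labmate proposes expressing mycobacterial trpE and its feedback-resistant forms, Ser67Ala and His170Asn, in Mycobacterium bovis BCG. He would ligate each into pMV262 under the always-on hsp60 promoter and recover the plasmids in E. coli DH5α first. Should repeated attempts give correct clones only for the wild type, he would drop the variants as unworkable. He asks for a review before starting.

A set of clones containing only the wild type arises from sending these ligations through DH5α. In that host, both variants consistently fail to clone under hsp60 in pMV262, while the unaltered gene succeeds. The suspected reason is that anthranilate synthase freed from tryptophan inhibition harms E. coli. Whatever the cause, his stopping rule would discard two constructs that work in BCG.

The essential change is to put the variant ligations directly into BCG, which produces correct clones of both. He should proceed as follows.

1. Grow BCG and make it electrocompetent beforehand, so that cells are waiting when the DNA is ready.
2. Incubate the cut vector with 0.5 µL alkaline phosphatase for 30 minutes to reduce empty-vector background. Clean it up and ligate each variant separately.
3. Desalt the ligations to reduce the risk of arcing.
4. Electroporate each into BCG. Conventional settings to start from are 2.5 kV, 25 µF and 1,000 Ω with a 0.2 cm cuvette.
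5. Give the cells a recovery period in broth without antibiotic, then plate all of them. There is no firm efficiency figure for this route, so none should be thrown away.
6. Incubate for three weeks at 37°C on 7H11 agar containing 25 µg/mL kanamycin.
7. Screen by colony PCR across the vector-insert junctions. BCG has its own trpE, so primers lying wholly inside the gene would give a positive result even without the insert.
8. Confirm candidates by restriction digestion and sequencing, including the intended substitution.

His original route remains right for the wild-type plasmid. If he later needs only purified variant enzymes, E. coli serves for that too, using inducible pET30a+ in BL21(DE3) with 0.02 mM IPTG for 16 hours at 20°C. For the present study, he should keep both variants and begin preparing competent BCG.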